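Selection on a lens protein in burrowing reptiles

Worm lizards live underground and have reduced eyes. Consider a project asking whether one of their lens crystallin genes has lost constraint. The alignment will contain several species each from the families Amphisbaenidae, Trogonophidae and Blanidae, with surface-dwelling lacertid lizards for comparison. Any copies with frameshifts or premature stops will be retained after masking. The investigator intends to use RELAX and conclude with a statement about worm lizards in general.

RELAX assigns one selection intensity, K, to all the branches under test. K below 1 indicates relaxation, and K above 1 indicates intensification. If something in their biology has pushed these families in opposite directions, a combined result in either direction will misdescribe at least one. The group can even appear intensified while a whole family is significantly relaxed. Close kinship and a common habitat do not prevent this, so examine the families individually before stating a direction.

1. Define the subclades before looking at any output. The three families serve here. Where taxonomy is unreliable, use the deepest well-supported splits.

2. Fix the lacertid branches as the reference, and use the same alignment throughout.

3. Run RELAX with all worm lizards as the test set. Record K and its p-value.

4. Run it again with each family in turn as the test set. Label the reference explicitly and leave the remaining worm lizard branches unclassified. Letting them fall into the reference would change the baseline from run to run and mix it with the very lineages in question.

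5. Correct for the three family tests. With the Bonferroni method, multiply each p-value by three, capping it at 1.

6. Compare each family's K with the combined K. Look for a significant estimate on the other side of 1.

7. Map the frameshifts and premature stops onto the tree. Intensification in a group containing pseudogenes deserves particular scrutiny. The map and the tests need not coincide, however, since a pseudogene in just one species may give no significant signal and an intact, expressed gene may be significantly relaxed.

When the families agree in direction, summarise the crystallin with the combined result. When they shift significantly in opposite directions, present each family's K and corrected p-value, and abandon the general statement about worm lizards.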